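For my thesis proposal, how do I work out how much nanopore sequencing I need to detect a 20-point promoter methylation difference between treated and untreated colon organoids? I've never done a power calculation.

As a starting budget, I'd propose seven independent organoid lines, each split into treated and untreated cultures and sequenced to 30x. For human or mouse, that's roughly 100 Gb, or one PromethION flow cell, per sample. This suits a promoter chosen in advance, and you can justify it as follows.

A power calculation needs the effect (20 points), the desired chance of detecting it (usually 80%), a significance level (0.05 for one promoter) and the noise, which has two parts:

- Sampling noise depends on depth. At 50% methylation, 30 reads give a standard error of about 9 points per sample, or 13 for a difference. This conservatively counts each read once, because neighbouring CpGs are correlated.
- Biological noise is how much the response varies between lines. Assume a standard deviation of 8 points until you have pilot data.

Square both, add them and take the square root, giving about 15. In R, `power.t.test(delta=20, sd=15, power=0.8, type="paired")` then gives seven pairs after rounding up. Repeat with standard deviations of 10 and 20 to show your committee how much the assumption matters.

The scope of your question may change the design:

- For a candidate panel, divide 0.05 by the number of promoters and enter that as `sig.level`. Adaptive sampling or Cas9 enrichment can reduce the sequencing cost.
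- For genome-wide discovery, strict correction across 20,000 promoters pushes the same calculation towards 30 pairs. It's usually more affordable to screen six to eight pairs with DSS or dmrseq, then validate the best hits in independent lines.

Include a pilot of three pairs to check variability and DNA yield, aiming for 1 to 2 micrograms per sample without PCR, which erases methylation. Allow for confidence filtering leaving roughly a tenth of island CpGs with too few calls, because uncertain calls concentrate at particular sites even at good depth. The loss may differ with your model and strand pooling, so compare total and passing calls at your promoters in the pilot, and recalculate power from the passing depth.

Beyond 30x, extra lines generally help more than extra depth. If you have only one line, use independently treated passages as replicates and state that the conclusion applies to that line.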